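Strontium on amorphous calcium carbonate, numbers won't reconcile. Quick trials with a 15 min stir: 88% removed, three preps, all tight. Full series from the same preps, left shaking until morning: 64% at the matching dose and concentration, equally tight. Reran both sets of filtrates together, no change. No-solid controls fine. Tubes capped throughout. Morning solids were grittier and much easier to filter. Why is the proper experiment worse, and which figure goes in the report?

Your amorphous carbonate almost certainly crystallised overnight, hence the grit. It takes up strontium readily, but releases some on converting to calcite, which accommodates less. Report both figures with their contact times, using 64% for overnight removal and labelling 88% as transient uptake.

To confirm:

1. Filter separate tubes at 5, 15 and 30 minutes and 1, 2, 4, 24 and 48 hours, measuring strontium, calcium and pH. Calcium should fall as strontium rebounds, and you'll see whether 64% is a plateau.
2. Rinse early and overnight solids immediately with ethanol, vacuum dry, and run XRD or FTIR. Look for calcite's 712 cm⁻¹ band appearing.

For an isotherm of the amorphous phase, repeat the series at 15 minutes. Magnesium or phosphate delays crystallisation if you need longer, but also changes the sorbent.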